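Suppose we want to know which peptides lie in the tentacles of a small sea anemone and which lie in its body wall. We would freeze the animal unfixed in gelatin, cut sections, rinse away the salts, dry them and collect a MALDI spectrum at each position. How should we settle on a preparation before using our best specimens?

Look first at the drying. Rinsed, unfixed planarian sections crack under nitrogen or in a desiccator, and supercritical CO₂ drying minimizes this, on visual evidence alone. Whether anemones behave that way is an open question. So rinse neighboring sections from a few animals and dry them conventionally, some after extra time in isopropanol. Photograph them before and after. If either set stays whole and images well, use that treatment. If both crack, try supercritical drying from isopropanol, and adopt it only if it reduces cracking without weakening or displacing the peptide signals.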